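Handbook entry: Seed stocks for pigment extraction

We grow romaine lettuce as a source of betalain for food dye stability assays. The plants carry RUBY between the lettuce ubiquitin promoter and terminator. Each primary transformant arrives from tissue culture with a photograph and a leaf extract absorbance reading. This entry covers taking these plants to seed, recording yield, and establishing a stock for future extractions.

Pollinate every uniformly deep red plant with wild-type pollen, starting at its first flower. Such lettuce can grow well and make yellow pollen yet set almost no selfed seed, apparently through male sterility.

1. Confirm that you need this cassette. Its strong, stable expression suits extraction. For marking alone, the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator usually preserves fertility. Avoid 35S, which often silences in lettuce.

2. Budget 0–50 selfed seeds per deep red plant, because the usual thousand can be twentyfold too high or worse. Raise at least twice the lines needed. Keep patchy plants, which usually set seed and can give fully red offspring.

3. Sow wild type in staggered batches so that pollen is ready when flowering starts. Wipe it onto the red plants' stigmas, tag those heads, and harvest about two weeks later. Let other heads self.

4. Count filled seed before reserving benches, since even crossing gives only tens of progeny per line.

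5. Score each line separately, because insertion number varies. With k unlinked insertions, the pigmented fraction is 1 − (1/2)^k after crossing and 1 − (1/4)^k after selfing. About 40–50 cross progeny separate one locus from two. Count pink seedlings as carriers, list patchy ones separately as probable silencing, and genotype greens if they are in excess.

6. Progeny test before labeling a stock homozygous. For one harmless insertion, the chance that n red selfed offspring include no homozygote is (2/3)^n. This cassette may yield none, so be ready to maintain hemizygotes.

The evidence comes from few plants and does not cover romaine. Deep red plants of some lettuce backgrounds can also die after transplanting, so record survival and compare seed set on crossed and selfed heads before scaling up.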